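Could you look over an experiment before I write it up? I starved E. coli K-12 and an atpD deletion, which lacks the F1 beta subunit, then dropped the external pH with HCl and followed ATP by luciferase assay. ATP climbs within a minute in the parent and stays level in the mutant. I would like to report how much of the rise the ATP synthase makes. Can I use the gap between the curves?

A starved cell can give a flat ATP trace either because it lacks the synthase or because it can barely make ATP by any route. An F1 deletion can lose substrate-level ATP production too, so subtracting it may credit the synthase with ATP made elsewhere. An FO deletion with healthy metabolism can still respond to acid. You therefore need both mutants, and a glucose pulse for every starved strain.

1. Add an FO deletion, confirm that neither mutant retains the wild-type allele, and grow all three strains at matched pH and aeration.
2. Starve them alike. A starting point is three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. Transfer to 10 mM phosphate and split each batch three ways: HCl titrated for a 3.5-unit drop, a mock addition, and 5 mM glucose.
4. Report absolute ATP per biomass as well as fold changes. For each pulse, calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
5. Read the glucose results first. If a mutant falls well below the parent, its flat acid trace is inconclusive and must not be subtracted. Sequencing and colony counts cannot answer this question.
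6. For a mutant that responds normally, take R(parent) − R(mutant) after acid as a provisional estimate of ATP requiring intact synthase. Report its remaining rise as unexplained. If neither qualifies, give no share.

Cross-check ATP hydrolysis in washed membranes, including parent membranes treated for 30 minutes with 100 µM DCCD, an FO inhibitor. An FO deletion may retain active F1, although hydrolysis does not show synthesis.

The evidence for these mutant behaviors is limited and comes from Zymomonas, so let glucose decide which E. coli strain is usable. For now, write that the rise is consistent with synthase activity and that general metabolic impairment has not been excluded.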